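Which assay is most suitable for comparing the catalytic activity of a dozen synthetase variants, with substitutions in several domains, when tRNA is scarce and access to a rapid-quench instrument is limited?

I'd use steady-state aminoacylation of 3′ 32P-labelled tRNA, read by nuclease P1 digestion and TLC. It uses very little tRNA, can be sampled by hand, and covers the whole reaction, which matters when substitutions in different domains could affect activation, tRNA recognition or transfer.

Label the terminal adenosine using CCA-adding enzyme and [α-32P]ATP. Run 10 to 20 µL reactions with saturating ATP and amino acid, starting with a few nanomolar enzyme and keeping tRNA in at least tenfold excess. Quench five small samples into sodium acetate at pH 5, digest, and separate aminoacyl-AMP from AMP on PEI-cellulose.

Screen every variant at two tRNA concentrations, one well below the wild-type Km and one several times above it, then collect full curves only for the interesting ones. Normalise by active-site titration so that a poorly folded prep doesn't look like a catalytic defect.

ATP-pyrophosphate exchange is the best companion assay because it isolates activation and usually needs no tRNA, although GlnRS, GluRS, ArgRS and class I LysRS require it. Editing-domain variants also need a mischarging or deacylation assay, since cognate charging may look normal. Save the quench instrument for single-turnover measurements on two or three variants, especially where slow product release might hide a transfer defect.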